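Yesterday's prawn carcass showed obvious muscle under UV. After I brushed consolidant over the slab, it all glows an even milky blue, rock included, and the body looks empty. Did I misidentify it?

Probably not. Many consolidants fluoresce milky blue, and an even glow that includes the rock points to the coating masking the muscle's signal.

1. Dry a drop of the same consolidant on a limestone offcut or spare matrix and view it under the same lamp. A matching glow confirms the cause. Check an uncoated fossil too, in case the lamp or camera settings changed.
2. Examine the abdomen under a microscope in raking white light. Segmental blocks or fibres where yesterday's glow was support your identification, which fluorescence alone cannot prove.
3. Try photographing under UV through a yellow or orange longpass filter, which may suppress the blue enough to recover contrast.
4. If you need the coating off, check what it is. Paraloid B-72 dissolves in acetone, and Butvar generally in ethanol. Test a corner, then roll barely damp swabs over it with good ventilation, checking progress under UV. Stop if anything lifts, since phosphatised muscle is fragile. Leave epoxy or unknown products to a conservator.

If the slab needs its coating, use the uncoated counterpart, if you have one, or any photographs from yesterday. Keep the carcass identification and record the product and date. Next time, take the UV photographs before consolidating, and treat only the weak areas.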